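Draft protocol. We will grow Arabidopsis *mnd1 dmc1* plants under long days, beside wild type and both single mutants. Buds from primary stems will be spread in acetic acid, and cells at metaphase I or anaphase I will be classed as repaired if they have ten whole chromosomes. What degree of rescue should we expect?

Comments. The class "repaired" rests on a proxy, and a proxy that is satisfied more easily than the real goal overcounts successes. Juvenile flukes, for instance, can stop moving under a drug and remain alive for days, so immobility exaggerates killing.

Whole-looking chromosomes will exaggerate repair in the same direction. In this genotype, expect a substantial minority of first-division cells to pass, but nearly all second-division cells to be fragmented. Intact-looking univalents hide damage until sisters separate, probably through cohesion. Revise as follows.

1. Judge repair at anaphase II to early telophase II, in about 50 cells per genotype across several plants.
2. Count fragments and bridges, without treating unequal segregation of whole chromosomes as breakage.
3. If only meiosis I improves, report a milder phenotype with repair still defective.
4. Compare seeds per silique with *dmc1*. Full rescue would approach that level, but expect fewer seeds, much as in *mnd1*.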